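# Sort by regrowth before testing a regenerated thymus

Inducing a transgene to regenerate an organ can leave many animals without regrowth. In aging mice with β5t-driven, doxycycline-inducible Myc in thymic epithelium, only about a third regain near-youthful thymic cell numbers. The rest stay at aged-control levels, despite epithelial reporter labeling similar to that of responders. Mice with enlarged thymi survive the acute phase of an oral *Toxoplasma gondii* infection that kills unenlarged transgenics and aged controls, though they become moribund later. Grouping by genotype or reporter dilutes this benefit.

## Why it happens

The cause of nonresponse is unknown. Given the similar labeling, it is probably not gross failure of induction. Weaker Myc activity is one possibility, and a missed rare progenitor is another.

## What to do

1. Run a pilot with uninfected induced mice and doxycycline-treated littermates. Scan the upper thymus by ultrasound (40 MHz, 6–8 mm depth), then count thymic cells and stain epithelium for the reporter. Expect about 60% labeling, and troubleshoot induction if small thymi fall well below that.
2. Calibrate volume against cell count and check how often your cutoff misclassifies mice. A working definition of enlarged is more than 1.5 times mean aged-control cellularity. Start from 100 million cells and 10 mm³, then derive your own values.
3. Induce at least three times as many mice as you need responders. The one-third rate is rough, so adjust to your pilot.
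4. Classify mice by ultrasound before challenge. Don't wait for necropsy, because *T. gondii* shrinks the thymus within days.
5. Analyze enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls separately. Regrowth is not randomized, so whatever determines it could also affect the outcome.

## How far it reaches

This response rate applies to 2 mg/ml doxycycline in drinking water with 5% (w/v) sucrose, given for two weeks at 9–12 months of age, with experiments 3–6 months later. Don't assume that it carries over to other schedules, ages, colonies, drivers or regeneration treatments. Even with regrowth, naive T cells recover only partly in spleen and barely in inguinal lymph nodes.

## When the usual approach is right

Grouping by genotype works with constitutive epithelial Myc, but that model prevents rather than reverses involution, and mice die by 9–12 months. To estimate the average effect of induction, include every induced transgenic. For terminal measurements in unchallenged mice, sorting at necropsy is enough.

## The decision

If nearly all pilot transgenics regrow, group by genotype. If equally labeled thymi split into large and small, and your question concerns regrowth, induce extra mice and sort before challenge.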